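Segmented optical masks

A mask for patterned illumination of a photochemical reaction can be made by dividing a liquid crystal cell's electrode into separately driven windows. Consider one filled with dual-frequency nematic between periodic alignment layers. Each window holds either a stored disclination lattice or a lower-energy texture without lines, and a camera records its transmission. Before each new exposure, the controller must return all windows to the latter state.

The controller needs a frequency ramp. A plain low-frequency pulse turns the director upright and makes a window look blank, yet the lattice may partly reform when the pulse ends. Larger pulses do not reliably prevent this.

Determine the crossover at operating temperature, then ramp each window from above it to below it at fixed, moderate voltage. Although the dielectric anisotropy vanishes at crossover, the director fluctuates strongly nearby, and this breaks up the lattice. With a 1.7 kHz crossover, begin with 8 Vrms and a ramp from 5 kHz to 1 kHz lasting tens of seconds. Warmer windows have higher crossovers, so the range must cover them all. Finish by holding between 100 Hz and 1 kHz until the windows are mostly vertical and line-free, then remove the field.

The best ramp speed is not established. Verify it over repeated cycles by examining relaxed windows under a microscope, including without polarizers, and slow the ramp if lattice patches remain. Lines imposed by anchoring defects will persist regardless.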